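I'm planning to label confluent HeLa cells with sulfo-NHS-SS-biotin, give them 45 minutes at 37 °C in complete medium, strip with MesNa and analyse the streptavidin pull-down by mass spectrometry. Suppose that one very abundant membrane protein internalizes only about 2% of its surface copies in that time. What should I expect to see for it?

You are trying to see a few copies by making all the others invisible. With so many others, even rare escapes compete with the real signal.

For your protein, 98% of the label must be cut off, and any that persists will read as uptake. A 2% residual would make uptake look like 4%, whereas 0.1% would hardly change it. Labs report both levels, so I can't tell you which to expect.

Measure your own residual in never-warmed, stripped cells, alongside uptake. If it matters, incubate the intact cells after stripping and quenching with 25–50 µg/mL free streptavidin for 30 minutes in the cold, confirming that internal staining survives. Wash five times, then lyse. Believe only the signal left in each peptide after subtracting an identically handled never-warmed sample.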